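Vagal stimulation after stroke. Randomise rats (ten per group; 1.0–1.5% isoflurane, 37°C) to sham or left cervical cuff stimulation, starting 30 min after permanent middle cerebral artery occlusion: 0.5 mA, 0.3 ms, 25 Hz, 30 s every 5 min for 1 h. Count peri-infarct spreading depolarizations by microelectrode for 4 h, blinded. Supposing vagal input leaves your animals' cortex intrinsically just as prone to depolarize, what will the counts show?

Let's put the two groups side by side and ask what differs once cortical susceptibility is equal. Occlusion, anaesthetic and temperature are shared, and we'll take the sham to include the same neck dissection and cuff placement. What remains is the current, which also reaches fibres controlling the heart and breathing. That effect doesn't cancel, because only one group receives it. It could matter, since the penumbra autoregulates poorly and a fall in pressure or oxygenation can trigger a depolarization in tissue whose intrinsic threshold is unchanged.

So we need its size. We have twelve trains of 30 seconds, making six minutes of stimulation in a 240-minute recording, or 2.5%. At 0.5 mA on the left side, we may see some slowing of the heart, a dip in pressure or altered breathing during a train, but these ordinarily recover promptly when it stops. A dip could bring forward a wave that was nearly due, after which the tissue is refractory for a while, so that would affect timing more than the total.

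If shams have roughly eight events in four hours, a 50% increase requires four extra, meaning that a third of the trains must each add a wave that would never otherwise have occurred. A comparable decrease would require a sustained improvement in collateral flow. Neither is likely from brief, mild circulatory changes. An arterial pressure trace and blood gases would show whether our animals were reacting unusually strongly, as would waves clustering just after trains.

We should therefore expect similar counts in the two groups, roughly five to ten per rat over four hours depending on the preparation, with overlapping ranges and no reliable effect of stimulation. Circulatory side effects are unlikely to create an appreciable difference on this schedule.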